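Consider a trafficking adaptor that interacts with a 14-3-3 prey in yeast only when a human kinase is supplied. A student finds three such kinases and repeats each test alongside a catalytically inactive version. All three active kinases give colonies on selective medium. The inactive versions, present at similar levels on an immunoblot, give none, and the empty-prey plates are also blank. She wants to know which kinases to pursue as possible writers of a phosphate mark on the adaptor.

She should pursue all three and read the plates at face value: each kinase needs its activity to produce the interaction signal in yeast.

This control becomes hard to interpret when an inactive kinase still supports growth. A kinase that holds bait and prey together may switch on the reporter without catalysis, concealing any contribution from phosphorylation. Here the inactive proteins are made and yield no colonies, so nothing conceals the effect of activity.

The ordinary confirmation follows, because a requirement for activity does not identify the substrate. Express the adaptor in mammalian cells with active kinase, inactive kinase or empty vector, and check that expression is comparable. Immunoprecipitate the adaptor and divide its phosphoprotein stain signal by its total protein signal. From equivalent lysates, measure the fraction of adaptor captured by immobilized recombinant 14-3-3. A kinase advances when its active form raises both values above both controls by more than replicate variation. Showing that it phosphorylates the adaptor directly will require purified proteins.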